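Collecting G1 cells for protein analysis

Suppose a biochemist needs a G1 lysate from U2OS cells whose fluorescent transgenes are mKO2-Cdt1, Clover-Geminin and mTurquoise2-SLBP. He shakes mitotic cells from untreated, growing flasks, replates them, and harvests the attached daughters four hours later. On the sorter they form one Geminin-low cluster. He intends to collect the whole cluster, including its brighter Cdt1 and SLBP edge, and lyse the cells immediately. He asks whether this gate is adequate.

Brightness becomes misleading when cells are sorted from an asynchronous culture. There, cells that left the cycle long ago can have the highest Cdt1 and SLBP while remaining low in Geminin. A generous G1 gate then collects quiescent or senescent cells along with cycling ones.

These cells, however, were in mitosis four hours before harvest. Long-arrested cells stayed attached to the original flasks, and the daughters have had no prolonged arrest in which to accumulate reporter. Their brighter edge reflects ordinary variation in expression and age. The line also lacks H1-Maroon1, the histone fusion that may slow U2OS growth when stably expressed from lentivirus, so it needs no rebuilding.

The proposed gate is appropriate. The biochemist should exclude debris, dead cells and doublets in the usual way, set fluorescence thresholds using untransduced cells, and collect the entire Geminin-low, reporter-positive cluster into cold buffer. He can rerun a small aliquot to confirm sort purity, then pellet and lyse the remainder, recording it as G1 material taken four hours after mitosis.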